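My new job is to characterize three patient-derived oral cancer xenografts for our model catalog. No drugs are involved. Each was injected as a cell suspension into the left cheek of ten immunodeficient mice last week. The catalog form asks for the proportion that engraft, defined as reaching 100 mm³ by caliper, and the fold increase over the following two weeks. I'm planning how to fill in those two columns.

What would a failed graft measure? Small cheek tumors sit inside muscle, which the calipers also span, so a mouse with next to nothing could meet that definition. I would overstate engraftment and then divide by an inflated baseline. Larger cheek tumors tend to read low, flattening the increase further. A blinded colleague would be pinching the same muscle.

I need CT for both columns. Tumor looks like neighboring soft tissue without contrast, but the uninjected right cheek gives me a reference. The software should straighten each head using teeth and bone, register it to its reflection, subtract the healthy side, filter the excess-thickness map and total the volume, allowing for voxels resized by warping.

CT's absolute accuracy here is unverified, so I'll review overlays, measure tumor-free animals blind to find the detection floor, and rescan a few mice after repositioning. Engraftment will mean exceeding that floor, and ratios will require imaged baselines well above rescan error.

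Failing scanner access, I'll report time from injection to a large size and leave fold increase blank.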